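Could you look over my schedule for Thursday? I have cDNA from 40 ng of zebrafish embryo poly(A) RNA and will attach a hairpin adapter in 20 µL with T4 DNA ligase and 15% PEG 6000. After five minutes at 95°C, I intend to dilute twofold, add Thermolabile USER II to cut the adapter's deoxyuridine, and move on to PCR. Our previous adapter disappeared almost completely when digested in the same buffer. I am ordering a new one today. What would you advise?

Order it with the deoxyuridine in the paired stem, since loop positions cleave less well, and put a column ahead of the digest. Although free adapter cuts readily, roughly nine in ten ligated hairpins stay shut in the heated mixture, even after dilution. Top the ligation up to 50 µL with water, run it through RNA Clean & Concentrator, and recover it in 16 µL water. Add 2 µL 10× CutSmart and 2 µL USER II (1 U/µL), allow 15 minutes at 37°C, then repeat the column before PCR. Expect around eightfold more opened template, even after a modest purification loss.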